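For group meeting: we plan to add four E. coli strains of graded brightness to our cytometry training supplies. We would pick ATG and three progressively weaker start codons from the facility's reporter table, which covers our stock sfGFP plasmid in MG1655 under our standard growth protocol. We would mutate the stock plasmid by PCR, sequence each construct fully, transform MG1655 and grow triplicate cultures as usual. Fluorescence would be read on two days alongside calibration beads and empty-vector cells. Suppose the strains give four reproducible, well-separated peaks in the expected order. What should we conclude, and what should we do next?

We would be seeing what the table predicts for the same plasmid, host and growth protocol, so the simplest reading is that weaker start codons reduce translation initiation and give less sfGFP per cell. Is there anything that could produce those four peaks and still leave us with poor teaching material?

PCR could introduce a second mutation affecting the promoter, fluorophore or copy number, but we will have sequenced each construct fully. Instrument drift or an unusual culture could create a difference once, though hardly in triplicate on two days alongside beads. The dimmest strain could merge with autofluorescence, and our empty-vector cells would already show us that.

What about the brightest strain drawing too heavily on ribosomes? A severe burden would risk slow growth, plasmid loss and a broad or split peak, while saturation of expression or the detector would squeeze the upper peaks together. Reproducible, well-separated peaks argue against any of these mattering here. Much less oxygen or a much longer incubation could change maturation and accumulation, and growing the strains together for many generations could favor the dimmer ones. We are growing them separately under our usual protocol, however, so those possibilities do not call for more experiments. Nor do we need to establish how much of the difference comes from initiation itself and how much from the stability of poorly translated messages, because trainees only need dependable differences in brightness.

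We can conclude with good confidence that the set works as intended under our standard conditions. We should freeze the four verified strains as glycerol stocks and add them to the training supplies, with the sequences, instrument settings and bead-calibrated histograms we already have.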